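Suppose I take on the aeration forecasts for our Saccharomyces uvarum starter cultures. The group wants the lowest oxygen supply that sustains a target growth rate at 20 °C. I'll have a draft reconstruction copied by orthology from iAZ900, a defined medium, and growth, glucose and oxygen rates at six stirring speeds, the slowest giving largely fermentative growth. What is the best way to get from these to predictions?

A copied network brings its parent's mistakes along, and I am asking for its best possible performance under scarcity. That is just when a solver profits from any bypass that exists only on paper. It has no way of telling a documented step from a curator's guess.

The parent here has such a bypass. In iAZ900, as in Yeast 7, a loop involving unsupported mitochondrial aspartate transport raises predicted growth when glucose is plentiful relative to oxygen. Whether it survived copying needs testing. If it did, slow stirring would look adequate and I would recommend too little air.

Constraining both measured uptakes is therefore only my starting point. I'll look up the equation of r_1117 in Yeast 7, find any counterpart in the draft, and set its bounds to (0, 0) at every speed, sparing the aspartate-glutamate exchanger. If the fault carried over, this should cut overprediction at slow speeds and leave sound predictions nearly alone. Should the slow cultures alone remain overpredicted, I'll run parsimonious FBA on the worst and check unusually busy cycles against their proteins' documented functions. ATP maintenance gets fitted after that.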